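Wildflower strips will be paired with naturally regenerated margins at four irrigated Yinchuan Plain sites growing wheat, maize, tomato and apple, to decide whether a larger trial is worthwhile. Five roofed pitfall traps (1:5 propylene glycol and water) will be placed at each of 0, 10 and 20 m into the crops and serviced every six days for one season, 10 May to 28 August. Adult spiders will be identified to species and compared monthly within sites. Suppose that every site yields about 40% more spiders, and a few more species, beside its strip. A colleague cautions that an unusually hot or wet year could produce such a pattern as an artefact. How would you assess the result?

The result is encouraging and justifies the larger trial. An unusually hot or wet year is not a persuasive reason to dismiss it as an artefact.

Weather certainly affects pitfall catches, because they depend on how much spiders move as well as how many are present. To create a false 40% advantage, though, it would have to raise catches selectively beside the strips at all four sites. Each strip and its comparison margin experience the same weather and are sampled on the same dates, with the same traps at the same distances. A hot spell that increases activity, or a wet week that suppresses it, acts on both sides and largely cancels in the monthly comparisons within sites. The roofs limit flooding, servicing every six days limits drying out, and irrigation reduces the crops' dependence on rainfall.

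The strips might provide more valuable shelter or prey in a harsh summer than in a mild one. That would be a real effect of the strips whose size varies between years. One season cannot measure that variation, but it does not need to for a decision about further study.

The strongest feature is the agreement across four sites growing different crops. The site pairs are the replicates, so the many traps and collection dates improve each site's estimate without increasing the sample beyond four. The 40% figure is best reported as a preliminary increase in activity-density, the combination of abundance and movement that pitfalls measure. The few extra species fit the same picture, since larger catches usually contain more species.

I would proceed with the paired design at more sites and over several seasons, to establish how large and dependable the benefit is.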